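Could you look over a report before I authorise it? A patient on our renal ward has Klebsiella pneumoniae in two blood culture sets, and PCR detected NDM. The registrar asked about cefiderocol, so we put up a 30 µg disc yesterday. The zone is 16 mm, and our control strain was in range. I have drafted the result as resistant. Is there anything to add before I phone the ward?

Small cefiderocol zones in NDM-producing Klebsiella often belong to isolates that are susceptible in broth, even when they fall below EUCAST's area of technical uncertainty. An acceptable control does not exclude this. Change the result to pending, and tell the registrar that resistance is unconfirmed.

1. Set up microdilution today in iron-depleted, cation-adjusted Mueller-Hinton broth, because the drug's uptake depends on iron availability. A validated kit will do if you check EUCAST's warnings. If you have neither, refer the isolate urgently.
2. Use 5 × 10⁵ CFU/mL, and incubate for 18 ± 2 hours in air at 35 ± 1°C.
3. Take the first well showing only faint haze or a button under 1 mm as the minimum inhibitory concentration, or follow the kit's reading rules.
4. Report susceptible at ≤2 mg/L and resistant above that, after checking your current breakpoints.

True resistance does occur, so promise nothing yet. The evidence is limited and does not include patient outcomes. Keep confirming small zones unless paired testing of your own isolates shows they are reliable.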